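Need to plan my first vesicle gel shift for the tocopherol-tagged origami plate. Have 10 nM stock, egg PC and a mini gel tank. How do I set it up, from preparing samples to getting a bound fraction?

Titrate vesicles against fixed origami and measure the loss of the free band, since bound plates stay in or near the well. Omit magnesium throughout, because it bridges DNA to PC and mimics anchoring. Just adding NaCl is unreliable, as it disperses in the wells.

- Exchange plates into 50 mM HEPES, 500 mM NaCl, pH 7.6 (100 kDa filter, five 400 µL washes, 1,500 × g, two minutes each). Readjust to 10 nM.
- Dry 2 mg egg PC, leave it under vacuum for an hour and hydrate in 0.5 mL of that buffer, giving about 5 mM lipid. Extrude 21 times through a 100 nm membrane.
- Prepare 20 µL samples containing 4 µL origami stock (2 nM final) and 0, 0.01, 0.03, 0.1, 0.3, 1 or 2 mM lipid, all in the same buffer. Include untagged plates with zero and maximum lipid, and vesicles alone.
- Incubate for an hour at room temperature, then add glycerol or Ficoll loading dye without SDS, which dissolves vesicles.
- Run 1.5% agarose at about 65 V for 90 minutes, with magnesium-free 0.5× TAE in both gel and tank. Stand the tank in ice water.
- Stain afterwards with SYBR Gold and image without saturation.

Subtract the background from each free band. The bound fraction is one minus its intensity divided by that of the lipid-free tagged band on the same gel. Plot this against lipid concentration for three independent titrations.

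Remove excess tocopherol strands beforehand, and check that tagged plates alone run cleanly, because aggregates mimic binding. Going magnesium-free doesn't work for every system, so confirm folding by AFM and that untagged plates stay unshifted. If plates deteriorate, try more NaCl, then the least magnesium that preserves them, repeating the untagged control.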